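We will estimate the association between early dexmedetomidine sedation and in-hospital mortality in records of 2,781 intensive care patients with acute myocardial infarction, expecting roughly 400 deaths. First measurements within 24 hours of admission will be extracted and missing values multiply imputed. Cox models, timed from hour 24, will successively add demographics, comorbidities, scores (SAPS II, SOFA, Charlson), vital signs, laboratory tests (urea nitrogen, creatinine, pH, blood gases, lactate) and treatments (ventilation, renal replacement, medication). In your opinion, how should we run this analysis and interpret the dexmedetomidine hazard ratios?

A Cox model compares death rates among patients still at risk. Recipients could gain an artificial advantage by having to survive until treatment, but starting at hour 24 removes this, provided exposure is fixed by then.

Include patients alive and in hospital at that point, classify them by first-day dexmedetomidine use, and include the outcome in the imputation. Roughly 400 deaths should support 30–40 parameters. Pool estimates across imputations, check proportional hazards, and report each model with confidence intervals, noting that covariates recorded after dosing may absorb some effect. An adjusted hazard ratio below one means lower in-hospital death rates among comparable first-day survivors, an association that may still partly reflect clinicians' choice of sedative.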